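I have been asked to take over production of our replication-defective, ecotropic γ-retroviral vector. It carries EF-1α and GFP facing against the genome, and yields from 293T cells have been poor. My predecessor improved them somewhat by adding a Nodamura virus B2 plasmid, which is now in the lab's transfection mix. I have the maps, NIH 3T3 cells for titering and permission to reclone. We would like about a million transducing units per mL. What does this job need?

The natural first move is to keep B2 and stack a better construct on top of it. I should think about what each fix does, though. Opposing transcripts form double-stranded RNA, and B2 only suppresses the response to it. Stopping the antisense transcript early prevents the duplex and works better. B2 then has nothing to rescue and can actually lower titer. So when the new construct goes in, B2 comes out.

First, I will put an intron, oriented with the genome, 10–30 nucleotides after the EF-1α transcription start. It will hold an antisense polyadenylation signal, trimmed so that it cannot terminate the genome. Splicing removes it before packaging, so target cells get a working cassette.

Second, I will check the map for splice sites flanking the packaging signal. They could pair with my intron's sites, so I want a backbone without them.

Third, I will transfect only transfer, packaging and envelope plasmids. The producers should be almost dark, and I must not discard them as a failed transfection.

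Fourth, I will titer from wells under 20% green, using TU/mL = positive fraction × cells seeded ÷ mL of supernatant. A million to a few million is realistic. Green cells should be as bright as those given the old vector if splicing is efficient.

Fifth, if anyone wants B2 back, I will make at least three paired preparations, with empty plasmid replacing it in the controls, and test any other additive separately. I expect a loss, but the evidence is narrow, and the idea that B2 binds the genome and hinders packaging is unproven.

If yields remain poor, I will revisit competing splice sites. Should we move to VSV-G, I will also suspect spliced progeny entering the producers and restarting antisense transcription.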